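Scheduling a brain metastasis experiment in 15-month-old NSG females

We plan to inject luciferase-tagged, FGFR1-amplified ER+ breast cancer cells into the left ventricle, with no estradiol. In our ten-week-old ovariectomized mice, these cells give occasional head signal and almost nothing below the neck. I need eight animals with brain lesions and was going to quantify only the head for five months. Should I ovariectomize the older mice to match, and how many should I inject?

Best answer: Quantify the body too, because most or all of these mice may develop extracranial metastases. A line that needs estradiol in young animals can grow throughout an aged host without it. Ovariectomy is unlikely to prevent that, although including aged groups with and without ovaries lets you check. Young ovariectomized groups with and without estradiol complete the comparison.

Write humane endpoints for systemic burden now, since it could remove animals before their slower brain lesions mature. Track head and body as separate regions, looking for signal that rises above a tumor-free mouse's background. At necropsy, image the organs and have someone count parenchymal lesions blind in spaced brain sections.

For numbers, use N = k/(s × p), where k is the affected survivors wanted, s is survival and p is incidence among survivors. Allow for losing about a third to age. Provisionally, 8/(0.65 × 0.8) rounds up to 16 per aged group, which yields eight only on average. These planning values rest mainly on one line, so pilot yours and add a margin.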